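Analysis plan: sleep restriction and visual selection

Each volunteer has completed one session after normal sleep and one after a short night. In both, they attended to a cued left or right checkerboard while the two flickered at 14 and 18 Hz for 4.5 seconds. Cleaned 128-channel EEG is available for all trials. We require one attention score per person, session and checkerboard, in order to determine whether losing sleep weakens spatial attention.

A flicker response that peaks contralateral to its stimulus can show its attention effect ipsilaterally. Scores from the strongest electrodes, even chosen with conditions pooled, could therefore sit near zero in both sessions and conceal a sleep effect. Contralateral effects also occur, so we will search both hemispheres.

We will discard the first 0.5 seconds, detrend, and compute evoked power, |mean(F)|², from the single-trial Fourier coefficients F at every electrode. Attended-minus-unattended maps will be averaged over sessions, separately for each tag.

Paired t-values passing p < .05 will be summed over adjacent electrodes of the same sign, including neighbours across the midline. We will randomly sign-flip participants' whole maps 2,000 times, retaining the largest absolute cluster sum each time. Observed absolute sums must exceed the 97.5th percentile, which allows for two tags.

Each person's electrodes will come from repeating this test without them. Their score will be (attended − unattended)/(attended + unattended), using amplitude averaged over those electrodes. Paired tests will then compare sessions. If no cluster emerges, we will report that the score could not be defined.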